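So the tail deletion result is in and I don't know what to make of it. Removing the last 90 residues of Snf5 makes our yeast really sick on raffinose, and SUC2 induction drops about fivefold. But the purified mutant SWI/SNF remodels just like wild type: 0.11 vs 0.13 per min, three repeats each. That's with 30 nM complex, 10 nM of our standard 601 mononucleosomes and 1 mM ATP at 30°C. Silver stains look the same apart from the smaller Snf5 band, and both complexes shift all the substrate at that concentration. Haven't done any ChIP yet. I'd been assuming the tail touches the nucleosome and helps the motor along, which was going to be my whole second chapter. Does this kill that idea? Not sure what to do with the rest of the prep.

No, it doesn't kill it, though it argues against the tail speeding up the motor on this substrate. Both complexes bind everything at 30 nM, so your assay would hide weaker binding, and 601 sliding may miss a defect in eviction.

Keep the prep in single-use aliquots at -80°C and spend it in this order:

- Titrate about 0.5 to 30 nM complex against 1 nM or less of labeled nucleosome, measuring binding and remodeling. A defect only at low concentration would support a role in engagement.
- Repeat your standard reaction with competitor DNA, or with salt raised toward 150 mM. This is the quickest test, since both can expose a lost contact.
- If those match, try 20 to 50 µM ATP, a weaker positioning sequence such as 5S, and eviction with Nap1 or acceptor DNA.
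- If your standard histones are Xenopus or human, also compare both complexes with yeast histones on the same DNA before ruling out a motor effect. Vertebrate histones can keep yeast INO80 well below full activity. That may not hold for SWI/SNF, but a similar mismatch could hide the tail's contribution.

Meanwhile, blot extracts for Snf5 and Snf2, because purification can hide lower abundance or poor assembly in cells. Then do Snf2 ChIP and MNase-qPCR at SUC2 after shifting to low glucose. Reduced occupancy would suggest recruitment or retention, while normal occupancy with a closed promoter would suggest a remodeling defect.

Showing that the tail touches the nucleosome would still take crosslinking or direct binding. For now, frame the chapter around why cells need the tail, which works whichever way these come out.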